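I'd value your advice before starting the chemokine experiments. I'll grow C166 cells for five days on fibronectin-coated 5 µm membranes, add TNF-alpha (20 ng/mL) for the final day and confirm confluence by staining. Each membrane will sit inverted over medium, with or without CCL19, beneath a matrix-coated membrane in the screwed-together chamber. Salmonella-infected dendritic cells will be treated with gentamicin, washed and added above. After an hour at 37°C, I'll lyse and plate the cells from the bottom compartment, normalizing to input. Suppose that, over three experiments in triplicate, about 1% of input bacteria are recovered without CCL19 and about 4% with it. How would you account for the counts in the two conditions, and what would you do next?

With the endothelium inverted, dendritic cells cross the matrix and meet the monolayer from its basal side, much as they would when entering a vessel from tissue. Gentamicin kills extracellular Salmonella, so colonies from below should mainly represent bacteria carried across inside cells. CCL19 attracts dendritic cells through CCR7.

Could free bacteria be slipping through instead? After gentamicin and washing there should be few, an hour allows little regrowth, and they have no reason to follow CCL19. Any such background would add to both conditions and shrink the fold difference.

So I'd read the 1% as baseline migration across the activated endothelium, and the 4% as a roughly fourfold stimulation of infected-cell migration by CCL19, an extra three percentage points of input. Those are percentages of bacteria, since one cell can carry several.

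Next I'd put equal CCL19 on both sides to separate directed movement from increased motility, and block CCR7, which should bring recovery back towards 1%. Then you can compare bacterial strains with and without the chemokine.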